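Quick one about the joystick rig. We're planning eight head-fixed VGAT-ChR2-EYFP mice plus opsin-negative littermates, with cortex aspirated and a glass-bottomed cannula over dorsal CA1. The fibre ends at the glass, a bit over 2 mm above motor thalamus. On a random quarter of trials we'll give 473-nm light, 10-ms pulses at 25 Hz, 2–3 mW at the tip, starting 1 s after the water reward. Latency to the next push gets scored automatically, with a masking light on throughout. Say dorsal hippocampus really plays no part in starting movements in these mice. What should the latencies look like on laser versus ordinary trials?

Let's draw the light path: glass, CA1, dentate gyrus, then thalamus. Laser trials add light, a little heat and activation of any GABAergic cells or axons within reach. The littermates share the light and heat, but an opsin-dependent effect in thalamus would not cancel against them. Since reticular and nigral terminals there can carry ChR2, we need to check the dose.

We start with only 2–3 mW, and blue light is strongly scattered and absorbed in brain. After 2 mm of spreading and attenuation, we get very roughly hundredths of a milliwatt per square millimetre or less. Driving terminals reliably with brief pulses takes something nearer 1 mW/mm², so we are probably well short. Removing cortex doesn't shorten that path, which we have already measured from the glass.

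Could the mice notice the laser anyway? Average power during the train is only 0.5–0.75 mW, so warming should be slight. The masking light covers visible leakage, and the littermates would reveal any remaining cue.

So if dorsal hippocampus plays no part, we expect overlapping latency distributions on laser and ordinary trials, with a difference near zero in both genotypes. A clear delay confined to the ChR2 mice would count against that premise.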